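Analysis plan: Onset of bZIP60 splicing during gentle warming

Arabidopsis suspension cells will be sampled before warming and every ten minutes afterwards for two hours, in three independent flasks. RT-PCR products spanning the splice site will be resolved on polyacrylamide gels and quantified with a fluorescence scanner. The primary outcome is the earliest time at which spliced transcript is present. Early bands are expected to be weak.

Every gel will carry replicate genomic DNA reactions, whose intensity at the spliced position will be subtracted from each time point. These will share the samples' primers, enzyme and cycling, and approximate their unspliced input. This is necessary because amplification through the bZIP60 double hairpin can create a spliced-size product without any splicing. Taking the first visible band as onset could therefore place it too early, even before warming. The artifact's size on these gels is unknown and will be established from those lanes.

Onset will be the first time point whose uncorrected signal lies more than three standard deviations above the genomic mean. Earlier points will be recorded as having no splicing detected above background. DTT-treated cells will serve as the positive control.

A template dilution series will determine the units. If both bands are linear, we will report 100 × (f − b) / (1 − b), where f and b are the molar spliced fractions of sample and genomic DNA. If the unspliced band saturates, we will interpolate from identically processed spliced RNA standards and report copies per microgram after removing the genomic background.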